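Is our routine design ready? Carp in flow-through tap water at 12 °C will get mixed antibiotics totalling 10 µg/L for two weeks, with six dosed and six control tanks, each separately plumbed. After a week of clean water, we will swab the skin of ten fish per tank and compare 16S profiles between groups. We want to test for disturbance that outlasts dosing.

Most people would ask about drugs leaking into the controls, but separate plumbing takes care of that.

What catches my eye is the pause between treatment and sampling. A pause can hide an effect if the sampled material is cleared or renewed quickly enough. Tank water is vulnerable in this way: its community can lose the detectable shift within a week, probably through water exchange, so it has to be labelled by its own divergence from same-day controls.

You are sampling skin, however. With this fish, temperature and dose range, the skin community remains altered after a week of washout. The water's short memory gives you no reason to move your date.

Run it as written. Swab both groups on the same day, compare Bray–Curtis dissimilarities at equal read depth, and permute whole tanks in the PERMANOVA as usual.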